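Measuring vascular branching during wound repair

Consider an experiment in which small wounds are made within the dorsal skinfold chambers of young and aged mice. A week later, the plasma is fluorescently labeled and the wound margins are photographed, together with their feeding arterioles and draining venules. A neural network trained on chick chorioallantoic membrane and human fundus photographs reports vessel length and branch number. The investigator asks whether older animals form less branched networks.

Although faint vessels seem hardest to trace, the widest deserve attention first. A network applied outside its training material can represent one large venule as a whole plexus, perhaps because its width and texture are unfamiliar. It may also register one fork several times. Each spurious link is short, so branch number can reach roughly ten times the human count while total length agrees and the overlay remains persuasive. If young wounds have more dilated venules, they could falsely appear more branched.

Validation begins with a definition of a countable vessel, particularly whether capillaries qualify. The investigator selects pilot images spanning both ages and all widths, then chooses regions containing the largest vessels and a comparison region of fine ones. One observer marks all junctions before seeing the tracing, since observers differ in what they include.

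The decisive step is a magnified inspection of every wide vessel. One lumen should contain one centerline, with junctions only at real side branches. Internal loops, parallel tracks and bridges are errors. The observer next checks that each fork has one marker, looks for traced artifacts, and finally looks for missed branches. These four error types are counted separately.

Agreement in identical regions is expressed as automated/manual. Manual minus automated is also plotted against the mean of the two, separately for branches and length. A downward slope indicates a growing excess that subtracting a constant cannot remove.

Similar ratios at both ages may justify a relative comparison. Frequent or age-dependent false junctions call for manual counting, retraining, or a validated length measurement. Automatic removal of suspect junctions remains unproven and would need testing on new images.

Evidence for this failure is limited. The role of thick vessels rests on visual inspection, and omitting capillaries from manual counts may contribute to the gap. Tenfold is therefore only a warning of possible scale. Each new preparation needs its own check, since in mouse retina, for example, the same software may tend to miss vessels.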